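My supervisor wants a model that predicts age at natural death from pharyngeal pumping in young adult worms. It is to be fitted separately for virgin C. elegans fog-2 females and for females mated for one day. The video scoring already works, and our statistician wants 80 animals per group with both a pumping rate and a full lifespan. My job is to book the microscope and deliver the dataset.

Above all, I must divide 80 by the likely usable fraction, 0.40–0.45, and film up to 200 virgins and 200 confirmed mothers. Filming 90 apiece would leave fewer than half the records we need, or barely half at best. Vulval rupture can eliminate most virgins, whereas wall desiccation hardly matters. One day's mating makes rupture rare but leaves about half dying from internal hatching. My model will consequently describe only worms spared both fates. Reports from other groups are inconsistent, so before booking I'll count each kind of loss across a pilot's entire lifespan.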